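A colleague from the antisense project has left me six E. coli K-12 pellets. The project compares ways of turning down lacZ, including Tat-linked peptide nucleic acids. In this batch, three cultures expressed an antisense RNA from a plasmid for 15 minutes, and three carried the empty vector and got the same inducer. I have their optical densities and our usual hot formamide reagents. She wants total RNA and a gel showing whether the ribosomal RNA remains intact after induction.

First I need to decide whether our routine suits these cells. The trouble I remember concerns bacteria dosed with a whole Tat-PNA conjugate. Their 23S and 16S bands can migrate abnormally after hot formamide, cleanup notwithstanding, while lysozyme lysis leaves them looking normal. A scrambled conjugate does it too, so it isn't a consequence of gene silencing itself.

This batch made its antisense RNA from a plasmid. No conjugate went into these cultures, so the routine stands and a second lysis method is unnecessary.

I'll keep the pellets frozen until I'm ready and process all six together, using the optical densities to match the amount of cells per volume. Each gets resuspended in our extraction solution of 95% formamide, 18 mM EDTA, 0.025% SDS and 1% 2-mercaptoethanol, in the fume hood. I'll vortex well, heat at 95°C for 7 minutes, and spin at 16,000 × g for 5 minutes at room temperature. Then I'll draw off the supernatant without disturbing the debris, clean it on columns following the kit's total RNA instructions, and elute in RNase-free water.

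After measuring concentrations, I'll heat 80 ng of each in denaturing loading buffer and run them side by side on a 6% polyacrylamide, 7 M urea gel with a ladder. Alternating antisense and vector samples will keep an uneven run from resembling a group difference. I'll stain with SYBR Gold and image below saturation.

Crisp large bands of similar position and strength in both groups will mean there is no visible loss of integrity. If one lane is smeared, I'll suspect handling and repeat that sample. If all three antisense lanes differ from the controls, I'll confirm it with fresh cultures and follow it up as a possible effect of expression. She'll get the image, the concentrations and the remaining RNA, stored at −80°C.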